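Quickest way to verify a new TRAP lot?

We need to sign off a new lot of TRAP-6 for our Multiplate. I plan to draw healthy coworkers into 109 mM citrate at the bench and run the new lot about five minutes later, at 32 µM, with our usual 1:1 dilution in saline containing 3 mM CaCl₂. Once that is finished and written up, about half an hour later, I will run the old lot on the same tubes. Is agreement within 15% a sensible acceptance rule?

That schedule could fail a perfectly good lot. Fresh citrated blood in calcium diluent gives a TRAP response about 30% lower at five minutes than at 30, which is twice your tolerance. You would be blaming the reagent for the age of the blood.

Let the tubes stand for 30 to 120 minutes. Then run the old and new lots side by side in 154 mM NaCl with 3 mM CaCl₂, swapping channels between volunteers. In that window, calcium gives about 20 units more than plain saline.

It is tempting to assume that calcium helps straight after the draw too, but at five minutes it gives about 20 units less than plain saline, for reasons still unexplained. If you really had to test then, you would run both lots in plain saline and need a reference range made for those conditions. Hirudin with plain saline has a smaller early dip than citrate with calcium, about 10%, but cannot be judged against citrate limits.

Wait 45 minutes, run both lots together with calcium, and apply your acceptance rule to those pairs.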